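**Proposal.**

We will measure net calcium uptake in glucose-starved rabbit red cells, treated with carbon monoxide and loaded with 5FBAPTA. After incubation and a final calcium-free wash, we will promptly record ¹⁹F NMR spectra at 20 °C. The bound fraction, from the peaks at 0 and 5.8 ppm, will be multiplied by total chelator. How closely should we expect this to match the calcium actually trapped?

**Review.** Leaked chelator is the usual objection, but the final wash deals with it.

My concern is that one marker stands for a whole category. Members that lack the marker then drop out of the tally. Standard DNA markers for livestock-associated Staphylococcus aureus CC398, for instance, recognize the Western lineage but label a separate Chinese animal lineage as human, so livestock association is undercounted.

Your marker is the 5.8 ppm peak, and your category is all chelated calcium. In human red cells, roughly a third of that calcium appears to sit in a protein-associated complex too broad to see at 20 °C. I therefore suspect your figure will be low, understating the effect of starvation, although the human evidence is sparse and rabbits may differ.

Please freeze and thaw the washed cells, and compare relaxed spectra of one lysate at 20 and 37 °C. If the complex is present, warming should reveal a broad peak near 7.3 ppm, larger in samples given calcium with an ionophore. In that case, use warm lysates throughout, and divide the combined 5.8 and 7.3 ppm areas by the sum of all three.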